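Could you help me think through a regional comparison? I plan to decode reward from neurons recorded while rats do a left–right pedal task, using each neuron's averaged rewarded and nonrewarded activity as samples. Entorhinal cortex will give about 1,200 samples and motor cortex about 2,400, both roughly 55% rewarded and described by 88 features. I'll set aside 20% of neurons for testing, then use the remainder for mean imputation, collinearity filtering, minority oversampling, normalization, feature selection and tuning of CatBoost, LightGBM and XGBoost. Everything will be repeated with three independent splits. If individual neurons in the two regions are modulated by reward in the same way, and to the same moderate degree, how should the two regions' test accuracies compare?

The most obvious difference between your regions is the amount of training data, about 960 samples against 1,920. Boosted trees working with 88 features will probably still be improving over that range, so motor cortex could score higher with identical biology. However, each sample describes just one neuron, so recording more neurons only helps estimate the same decision boundary, without adding information to any test sample. For moderate modulation, I would roughly estimate a gain of one to three percentage points. Compare that with standard errors of roughly three points for 240 test samples and two for 480. Three overlapping splits will reduce that uncertainty only partly.

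You might also worry that flexible classifiers will find chance correlations among so many features. They will in training, but those patterns won't carry over to unseen neurons. You hold out whole neurons before imputation, oversampling, selection and tuning, so there is no evident route for them to inflate test accuracy.

The averaging deserves a quick look too. If nonrewarded trials are scarcer, their averages will be noisier, and features such as variance or peak height could reveal the label. That could raise both scores, but it would separate the regions only if their trial counts or firing statistics differed appreciably. With the same task and similarly responding neurons, I have no particular reason to expect that, and matching trial counts before averaging would remove it.

I would expect similar test accuracies, both above the 55% majority baseline, with perhaps a small motor cortex advantage that is hard to distinguish from sampling noise. The sample sizes alone are unlikely to produce a gap of ten points. Before interpreting a difference of a few points, subsample motor cortex by neuron to the entorhinal size and rerun the pipeline, which should remove any systematic advantage.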